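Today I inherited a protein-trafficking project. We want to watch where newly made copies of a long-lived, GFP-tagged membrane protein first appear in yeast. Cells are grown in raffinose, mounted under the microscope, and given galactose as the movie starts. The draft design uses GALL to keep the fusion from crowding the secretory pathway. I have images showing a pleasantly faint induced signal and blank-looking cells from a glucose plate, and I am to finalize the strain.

The blank cells came from glucose, but my movies start in raffinose. Without Mig1's extra repression, GALL leaks more than GAL1 despite its roughly 50-fold lower induced output, probably because truncation breaks the Gal4 site pair that Gal80 needs for full repression. Old fusion protein would then pass for new. I will compare both promoters in raffinose using single-copy, degron-free GFP, subtract untagged cells grown likewise, and choose the lower signal. I expect that to be GAL1, in which case I will test a brief galactose pulse to limit crowding.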